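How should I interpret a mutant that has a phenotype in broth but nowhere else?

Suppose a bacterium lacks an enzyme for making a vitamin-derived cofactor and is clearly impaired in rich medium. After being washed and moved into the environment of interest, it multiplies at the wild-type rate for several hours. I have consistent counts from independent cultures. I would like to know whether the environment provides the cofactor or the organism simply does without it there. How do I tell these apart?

Best answer: Exclude a third explanation first, which is that the cells arrived with enough. Internal cofactor survives a wash and keeps working as division dilutes it. Expect roughly log2(starting content/minimum needed) generations from that stock. The minimum depends on the surroundings, so a mutant can be short in broth yet comfortable elsewhere. Replicates prepared identically will all share this problem.

The essential fix is to run down the stock beforehand. Establish whether the mutant requires the cofactor in defined medium, and if so, supply just enough to give a viable culture with reduced yield. Raise mutant and wild type this way, plus fully supplemented cultures in the same medium. Test all four with and without a separately optimized add-back. Measure doublings from the point of establishment, and continue long enough to catch a late plateau.

A rescuable failure seen only in the depleted mutant suggests that synthesis is needed after all. If add-back does nothing, check delivery, starvation damage, and possible functions of pathway intermediates. Your two explanations become the ones to pursue once depleted cells match wild type for many generations. How often carryover matters across species is not well established, which is why you should test it directly.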